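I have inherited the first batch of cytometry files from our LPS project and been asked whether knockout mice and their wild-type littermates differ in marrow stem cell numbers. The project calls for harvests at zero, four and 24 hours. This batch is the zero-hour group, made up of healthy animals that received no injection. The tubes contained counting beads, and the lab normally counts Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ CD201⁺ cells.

Requiring CD201 would worry me in marrow taken four hours after LPS. The marker falls then while Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ numbers hold, so it has to be reported separately to avoid a false loss. These animals were never challenged, however, so that cause is absent. I will use the lab's usual gate, CD201 included, on both genotypes. For each mouse, I will divide gated events by bead events, multiply by beads added and divide by the fraction of marrow stained, then compare the groups.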